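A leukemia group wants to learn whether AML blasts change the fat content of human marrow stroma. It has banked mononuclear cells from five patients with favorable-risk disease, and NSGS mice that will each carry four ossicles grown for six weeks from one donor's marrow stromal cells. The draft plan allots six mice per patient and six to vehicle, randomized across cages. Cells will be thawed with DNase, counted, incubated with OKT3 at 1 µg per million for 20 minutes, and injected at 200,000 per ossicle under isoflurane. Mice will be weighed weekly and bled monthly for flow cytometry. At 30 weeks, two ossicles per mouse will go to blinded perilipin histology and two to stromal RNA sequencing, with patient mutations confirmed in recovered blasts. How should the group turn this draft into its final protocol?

Much of the draft can stand. Assigning whole mice to treatments prevents cells that migrate between ossicles from contaminating controls, while randomization and blinding address cage and scoring effects. A single stromal donor limits generality without biasing the comparison. Favorable-risk AML often engrafts slowly, which justifies the humanized niche and the long follow-up.

The weakness is that banked mononuclear cells contain more than blasts. OKT3 coats the T cells but does not remove them from the tube, leaving clearance to the mouse. Cells placed directly into an ossicle may escape that clearance more readily than circulating cells, and the antibody can also activate them. Results differ between laboratories on whether direct injection makes OKT3 less reliable. How many would survive is uncertain, but they would have 30 weeks beside allogeneic stroma. Local inflammation could then alter both fat and gene expression without obvious weight loss or many T cells in the blood.

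Residual normal or preleukemic stem cells pose a related risk. The human cytokines in NSGS mice favor their myeloid progeny, including macrophages and mast cells, which could outgrow a weak leukemia and displace fat themselves. Vehicle mice receive none of these cells, so any such effect would be credited to AML. Finding patient mutations in recovered blasts would show that leukemia is present, but not that it dominates the ossicle.

The final protocol should therefore replace the OKT3 incubation with magnetic CD3 depletion, checked by flow cytometry before the dose is counted. It should also establish what occupies the ossicles at harvest, using the hematopoietic fraction from those digested for RNA sequencing to measure human lineages and the leukemia-defining lesion across all human CD45 cells. Only mice meeting a preset threshold, such as 80% leukemic cells within that fraction and under 1% T cells, should support the claim about blasts, with the others reported separately and the patient treated as the unit of replication.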